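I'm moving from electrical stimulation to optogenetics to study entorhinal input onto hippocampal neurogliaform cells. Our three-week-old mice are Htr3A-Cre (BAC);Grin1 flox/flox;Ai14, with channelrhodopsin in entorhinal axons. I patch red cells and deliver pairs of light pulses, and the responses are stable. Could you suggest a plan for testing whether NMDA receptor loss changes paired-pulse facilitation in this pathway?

Test each cell's receptor function, because pooling red cells could halve your effect. Expect only a quarter to lack NMDA current and half to keep NMDA/AMPA ratios above 1, much as in week-old pups. Nkx2.1-Cre gives almost complete loss with this allele, so check these provisional, driver-specific fractions yourself.

With GABA receptors blocked, measure peak light-evoked AMPA current at −70 mV. Block AMPA receptors, repeat the same flash at +50 mV, and divide NMDA by AMPA. Split cells at the lowest ratio among matched, optically stimulated controls. Compare facilitation between those groups, letting the escapers serve as within-slice controls.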